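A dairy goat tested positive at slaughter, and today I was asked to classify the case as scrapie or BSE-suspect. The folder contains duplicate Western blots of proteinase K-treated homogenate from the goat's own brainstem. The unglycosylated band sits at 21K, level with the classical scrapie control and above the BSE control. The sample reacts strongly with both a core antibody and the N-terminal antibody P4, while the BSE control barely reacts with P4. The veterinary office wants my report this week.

A hasty "inconclusive, needs mice" would misclassify a straightforward case and delay the answer by a year or more. I am tempted because I know that genuine goat BSE can produce a 21K band.

That happens after transmission into certain rodents, however. Some bank voles and a minority of tgShpIX mice give 21K, even though another line with the same ovine PrP can give only 19K. If these lanes held recipient brains, I would type each separately and ask whether transmission efficiency was lower in ovine VRQ mice than in both ARQ and bovine PrP mice.

These lanes hold the goat's own brainstem. No recipient has had a chance to alter or select anything, so the ordinary discriminatory reading applies. I will work through it as usual.

1. I will match the sample identifiers to the slaughter record, so that the result goes to the right holding.
2. I will confirm that the negative control is blank after digestion and that the bands are unsaturated. Residual normal PrP or overloading would make the comparison unreliable.
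3. I will judge the unglycosylated band against the controls on the same gel, because apparent mass varies between runs. Here it aligns with scrapie.
4. I will compare the P4 and core antibody signals using our validated cut-off. Digestion largely removes the P4 epitope from BSE PrPSc and leaves it in classical scrapie, so strong binding agrees with the band position.
5. I will inspect the glycoform proportions and look for an additional lower band in both duplicates. Any conflicting feature would justify referral.

Provided those checks pass, I will report classical scrapie, with no BSE-like features on discriminatory blotting. I will archive the remaining tissue and send the report this week without requesting a bioassay.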